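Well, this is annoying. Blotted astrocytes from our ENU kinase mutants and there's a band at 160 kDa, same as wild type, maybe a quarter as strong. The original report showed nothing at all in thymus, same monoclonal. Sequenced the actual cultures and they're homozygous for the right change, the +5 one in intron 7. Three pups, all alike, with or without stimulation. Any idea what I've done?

Probably nothing. Mutations at +5 often just weaken the splice donor, and leakiness can vary by tissue, so your astrocytes could make normal kinase while thymus makes almost none. Less likely are a small in-frame splicing change, invisible at 160 kDa, or a cross-reacting protein.

- Run RT-PCR from exon 6 to 9 on mutant and wild-type astrocytes and thymus, then sequence the products. Correct exon 7 to 8 joining in mutants confirms leakiness.
- Blot both tissues beside a wild-type dilution series, since the original blot may have been less sensitive. Include astrocytes from a validated deletion null if available: a blank there means your band is residual kinase, while the same band suggests cross-reaction.
- If neither normal nor in-frame transcript appears, check the band with siRNA or a second antibody.

If it's real, treat these astrocytes as likely hypomorphs and check substrate phosphorylation, because a quarter may be plenty. For complete loss, use a CRISPR deletion or a floxed allele.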